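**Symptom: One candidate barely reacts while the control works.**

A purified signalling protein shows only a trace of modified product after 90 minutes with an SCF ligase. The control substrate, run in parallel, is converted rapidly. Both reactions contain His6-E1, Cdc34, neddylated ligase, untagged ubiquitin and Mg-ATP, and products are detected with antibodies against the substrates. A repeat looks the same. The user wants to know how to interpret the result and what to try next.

**Assessment:** When ubiquitin carries a His6 tag, this pattern calls for a repeat with untagged ubiquitin, because the tag can impair one substrate's modification while the control stays normal. In this mixture the His6 is on E1, and the ubiquitin is already untagged. Accept that the candidate is weakly modified under these conditions and proceed with routine checks.

**Actions:**

1. Check whether the candidate needs a priming modification. Many SCF substrates must be phosphorylated before they are recognised.
2. Try UbcH5b in a separate reaction. If it is slow, use 1 µM E2 and 150 nM ligase, treating the control the same way.
3. Assess folding and aggregation, for example by thermal unfolding and gel filtration.
4. Test binding to the ligase with a pull-down.

**Readout:** After each change, measure the unsaturated, unmodified band U and compare initial ligase-dependent slopes of 1 − U(t)/U(0). If nothing helps, report the protein as a poor substrate in this reconstituted system. Its regulation in cells remains a separate question.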